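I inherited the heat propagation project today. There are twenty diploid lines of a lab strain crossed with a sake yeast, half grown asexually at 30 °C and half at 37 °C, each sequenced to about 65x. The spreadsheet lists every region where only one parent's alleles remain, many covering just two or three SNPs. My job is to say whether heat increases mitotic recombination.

Those tiny regions could decide my answer, yet they may still be heterozygous. Adjacent SNPs share reads, so one alignment problem can miscall them together despite good coverage. I'll compare temperatures using only runs of ten or more SNPs, filtered before merging, and leave the rest uncounted unless independently confirmed. Since ten is only a lightly tested starting value, I'll sequence complete tetrads from several of these lines. True homozygosity gives four matching spores, whereas 2:2 or 3:1 contradicts the call. My final threshold will be the lowest SNP count from which contradictions cease.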